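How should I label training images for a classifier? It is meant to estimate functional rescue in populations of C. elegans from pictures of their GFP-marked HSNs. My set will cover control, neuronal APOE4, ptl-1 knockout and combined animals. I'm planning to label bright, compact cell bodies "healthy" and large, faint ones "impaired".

Those labels risk training a knockout detector: losing ptl-1 makes somas look large and faint without increasing bagging (internal hatching). Use sterilized day 3 adults and annotate whether the soma-to-vulva axon is kinked or hooked. That frequency tracks bagging across populations, though prediction for individuals isn't established. Give blebbing, beading and missing structures separate labels, since they track bagging too, and verify anything missing independently of GFP. Use the classifier to estimate rescue only if its outputs order all four genotypes as bagging does in fertile worms.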